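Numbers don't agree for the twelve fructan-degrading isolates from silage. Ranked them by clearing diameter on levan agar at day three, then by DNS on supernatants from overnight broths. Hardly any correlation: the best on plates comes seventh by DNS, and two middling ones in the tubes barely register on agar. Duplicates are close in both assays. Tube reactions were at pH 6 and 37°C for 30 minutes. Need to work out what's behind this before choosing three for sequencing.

Most likely both assays are right and measure different things. Halos favour diffusible endo enzymes, which destroy polymer with few cuts, while DNS favours exo enzymes releasing fructose. I'll run the digests on TLC, looking for an oligosaccharide ladder versus fructose alone. Partial endo digestion can also cloud high molecular weight levan agar, so I'll recheck the two poor clearers for turbid halos and, if present, run melted plugs beside distant agar.

Culture conditions come next, since overnight broth may be too young, uninduced or sugar-repressed. I'll regrow all twelve on levan and sample on days one to three, subtracting time-zero blanks and normalising to OD. Testing washed cells will catch cell-bound enzyme, and comparing pH 4.5 with 6 will catch acid-loving enzymes, both plausible in silage isolates.

Then I'll sequence the best endo type, the best exo type and the strongest remaining distinct isolate, checking 16S to avoid duplicates. If time runs short, I'll take each assay's winner and one good in both.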